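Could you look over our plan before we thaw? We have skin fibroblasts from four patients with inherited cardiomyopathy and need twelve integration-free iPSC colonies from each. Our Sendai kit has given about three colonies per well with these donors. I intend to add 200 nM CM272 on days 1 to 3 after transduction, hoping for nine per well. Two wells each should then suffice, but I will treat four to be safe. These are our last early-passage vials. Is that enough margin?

Please take CM272 out of those wells. Given after Sendai, it could leave all four patients without a single colony. It raises type I interferon response genes in fibroblasts, which probably stops the vector replicating its RNA and supplying the factors. The drug cannot reprogram alone, so four treated wells are hardly safer than two.

Here is the plan I would follow.

First, size production on untreated Sendai. Twelve colonies at three per well means four wells per patient, and I would seed six.

Second, if you need an enhancer, move to episomal plasmids and treat after transfection. Expect something like triple the episomal baseline, which may differ from your Sendai baseline. Inducible lentivirus also benefits when treated for the 48 hours just before doxycycline, but integration rules it out for you.

Third, establish the dose on later-passage cells. Begin with 200 nM for 48 hours, blot H3K9me2 against total H3, and count cells. Choose a concentration that lowers the mark without slowing division. Going only about half as high again can halve growth.

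Fourth, run qPCR for OAS1, MX1 and MX2 on those cells. If they are induced, assume that treated Sendai wells may contribute nothing. Moving the drug before transduction is no dependable fix, since washout is untested and two days of exposure already induces these genes.

Fifth, if you can spare cells, try your original schedule in three wells alongside three vehicle wells. Support for this warning is narrow, and interferon has not been proved responsible. Follow Sendai RNA and viability during week one. Loss of RNA from thriving cells would favour an antiviral effect over drug toxicity.

Finally, count colonies near day 30 and divide by cells seeded, comparing drug with vehicle within each patient and vector. Keep your usual picking dates, as the drug does not speed things up.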